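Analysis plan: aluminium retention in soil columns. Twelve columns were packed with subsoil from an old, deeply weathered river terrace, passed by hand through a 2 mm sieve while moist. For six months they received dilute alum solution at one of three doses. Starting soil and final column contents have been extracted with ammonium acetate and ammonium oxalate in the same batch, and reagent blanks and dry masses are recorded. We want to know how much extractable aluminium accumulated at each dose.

Quoting final yields alone would credit the alum with aluminium the soil already held, so a baseline is needed. Starting material makes a poor baseline when it is freshly crushed rock, whose high initial extractability fades during leaching and can drive the difference negative. This soil is deeply weathered and was only sieved, so it has no freshly ground surfaces to lose. We will therefore subtract as usual. We will convert blank-corrected concentrations to moles per column, take final minus initial for each reagent, and report mean accumulation with its uncertainty at each dose.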